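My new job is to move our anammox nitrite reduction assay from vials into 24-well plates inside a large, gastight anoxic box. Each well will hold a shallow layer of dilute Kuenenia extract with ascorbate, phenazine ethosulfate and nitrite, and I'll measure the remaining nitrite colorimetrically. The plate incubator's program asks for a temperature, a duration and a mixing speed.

I'll enter 30 °C, four hours and no mixing, and keep the box dark. My instinct is to swirl the NO out, but shaking has been reported to cost these extracts activity. The roomy gas space is what I should preserve, and with liquid about a millimeter deep, diffusion ought to keep up. The warning rests on little evidence, and plates are new territory, so I can check by running replicate plates moving and resting, both with enzyme-free wells. Unless movement clearly improves the blank-corrected rate, the speed stays at zero.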